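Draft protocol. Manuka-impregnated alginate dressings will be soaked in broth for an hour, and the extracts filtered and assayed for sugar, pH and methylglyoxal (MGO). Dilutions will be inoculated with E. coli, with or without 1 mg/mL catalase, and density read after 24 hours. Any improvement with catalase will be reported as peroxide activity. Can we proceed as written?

Comments. The interpretation assumes that a reagent leaves everything except its target alone. Where it also relieves a second influence on the readout, the target collects credit for both. Such effects can be unexpected: streptomycin, used to halt chloroplast protein synthesis, also slows a pigment conversion whose enzyme is made elsewhere, apparently indirectly.

In honey assays, catalase can reduce inhibition by MGO alone. I suspect that it will in dressing extracts too, making peroxide seem more important than it is. The single reading is also risky, because dilute manuka mainly extends lag and cultures catch up. Please revise as follows.

1. Extract plain alginate dressings, and add sugars and MGO to match your samples.
2. Dilute these like the real extracts, with and without catalase.
3. Read throughout the 24 hours, measuring delays against broth with the same catalase treatment.
4. Use simple subtraction if the MGO controls show negligible rescue. Otherwise, credit peroxide only if rescue in the real extracts clearly exceeds theirs.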